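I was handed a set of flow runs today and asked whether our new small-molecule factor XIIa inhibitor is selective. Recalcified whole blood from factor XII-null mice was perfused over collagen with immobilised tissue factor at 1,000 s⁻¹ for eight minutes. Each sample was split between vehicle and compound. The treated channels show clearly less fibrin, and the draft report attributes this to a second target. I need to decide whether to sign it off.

The decisive step is to ask whether the intended target was in the blood. These mice make no factor XII, so the compound had no FXIIa to inhibit.

With normal blood I would challenge the draft. In short arterial-shear runs, fibrin on immobilised tissue factor can stay partly dependent on FXIIa, and a selective inhibitor may remove more there than on bare collagen. Laboratories do not all find this, so I would test it with corn trypsin inhibitor before interpreting any wild-type runs. That explanation cannot account for a loss of fibrin in null blood.

I will therefore analyse this as an ordinary specificity control. I will confirm the genotype records and matched solvent concentrations, then calculate vehicle minus compound fibrin coverage for each sample. I will also check that the compound does not quench the label, and look at platelet coverage for clues to its action. If those routine checks hold, I will sign off the off-target conclusion and request a protease panel, starting with thrombin and factor Xa.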